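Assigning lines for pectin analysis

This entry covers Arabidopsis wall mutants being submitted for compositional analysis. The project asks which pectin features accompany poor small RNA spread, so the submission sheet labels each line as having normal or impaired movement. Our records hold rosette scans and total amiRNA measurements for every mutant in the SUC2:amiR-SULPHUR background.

1. Leave the labels blank for now. Vein halos can survive secondary plasmodesmal defects because primary channels and phloem also deliver RNA.
2. Put each mutation into an ATML1:amiR-SULPHUR background, where bleaching depends on secondary channels between epidermis and mesophyll.
3. Compare the chlorotic fraction of each rosette with the parent's. Partial regreening, ideally with epidermal target repression unchanged, suggests restricted spread.
4. Calculate mesophyll amiRNA divided by epidermal amiRNA, since low totals cannot exclude a transport fault. Provisionally label regreened lines as impaired when this falls below the parental ratio.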